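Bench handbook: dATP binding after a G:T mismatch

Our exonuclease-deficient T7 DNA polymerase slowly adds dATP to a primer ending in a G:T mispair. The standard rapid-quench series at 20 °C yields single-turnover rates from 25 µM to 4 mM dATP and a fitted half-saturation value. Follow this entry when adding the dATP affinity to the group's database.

1. Enter the half-saturation value as Km. Despite slow chemistry, it can overshoot the net Kd by around an order of magnitude.
2. Obtain the net Kd from a corrected fluorescence titration of functional, fingers-labelled enzyme, beginning far below Km. Use excess dideoxy-terminated DNA to prevent incorporation.
3. Compare dideoxy and normal primers by stopped-flow, because termination itself may shift binding.
4. Fit binding and quench data simultaneously, since one mechanism must explain both. If they still disagree, test acceleration by a second dATP, which remains a tentative explanation.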